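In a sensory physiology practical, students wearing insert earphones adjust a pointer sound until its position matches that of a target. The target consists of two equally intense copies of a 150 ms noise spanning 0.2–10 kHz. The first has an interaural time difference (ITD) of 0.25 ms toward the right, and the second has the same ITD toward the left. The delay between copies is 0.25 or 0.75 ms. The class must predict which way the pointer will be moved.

One delay equals the ITD, so the copies coincide exactly at the left ear in that condition.

**1. Where should the pointer go at 0.25 ms?**

It should go left, toward the lag. For delay D, ITD magnitude T and frequency f, the right-ear gain is 2|cos(πf(D+T))| and the left-ear gain is 2|cos(πf(D−T))|. The latter is now 2 everywhere, so all level differences agree.

**2. At 0.75 ms, the right ear has a deep notch at 500 Hz. Should the pointer stay left?**

No, expect it to go right. Plotting both gains over the full bandwidth reveals a left-ear notch at 1,000 Hz and repeated reversals above it. Alternating level differences appear to pull little, so the 500–750 Hz region alone misleads. It might dominate for a narrowband target.

**3. Long-term phase favors neither side, so must that rightward bias come entirely from the onset?**

No, the overlap contributes too. Within each cochlear band, momentary ITDs tend toward the lead during envelope rises and toward the lag during falls. Emphasis on rises is a plausible but unproven explanation. To estimate the overlap's contribution, repeat with independent noises and subtract those pointer settings.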